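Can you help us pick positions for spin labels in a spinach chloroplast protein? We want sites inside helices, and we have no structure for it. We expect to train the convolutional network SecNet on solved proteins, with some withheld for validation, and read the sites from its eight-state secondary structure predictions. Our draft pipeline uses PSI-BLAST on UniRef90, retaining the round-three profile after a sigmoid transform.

PSI-BLAST builds each profile by scoring amino acids in aligned relatives, then uses it to search again. SecNet learns better from profiles one and two together than from profile three, by nearly two percentage points. Omitting the sigmoid gains it about half a point.

Concatenate those two raw log-odds blocks, giving 40 features per residue. Labs don't all agree here, so train your draft version alongside, with several seeds, and compare them on the withheld proteins. Choose your labelling sites from the two-round model unless the draft wins beyond the noise.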